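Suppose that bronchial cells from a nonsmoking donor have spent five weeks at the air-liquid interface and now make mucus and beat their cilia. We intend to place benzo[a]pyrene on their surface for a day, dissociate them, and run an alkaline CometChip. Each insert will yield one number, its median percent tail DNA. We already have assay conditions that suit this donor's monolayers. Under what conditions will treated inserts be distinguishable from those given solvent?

Adducts yield tails when hydroxyurea and AraC stall their excision repair. At inhibitor level i, controls read B(i), while treated inserts read approximately B(i) + S(i). Because tail DNA cannot exceed 100%, the signal S cannot exceed 100 − B. Without inhibitors, S may vanish. At the monolayer standard of 1 mM/10 µM, B rises in differentiated tissue, shrinking that room. Therefore, halve both drugs stepwise, centering on 0.25 mM/2.5 µM basally. Choose a nontoxic level where B stays around 20% and 0.57 µg/cm² benzo[a]pyrene remains detectable. Evidence is limited, so repeat this for each donor.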